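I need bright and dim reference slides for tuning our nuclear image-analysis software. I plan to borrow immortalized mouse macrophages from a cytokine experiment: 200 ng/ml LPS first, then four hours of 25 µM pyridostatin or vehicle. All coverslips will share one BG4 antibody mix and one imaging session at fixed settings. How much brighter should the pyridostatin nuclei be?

Batch variation would be the usual worry, but your shared staining and imaging take care of it.

What matters more is that your positive control inherits a stimulus from someone else's experiment. A compound that preserves a fleeting structure depends on the cell to keep making it, so changing the cell's activity can cancel a normally dependable response.

With LPS given first, expect little or no brightening. In these macrophages, prior or simultaneous LPS prevents the pyridostatin-induced BG4 rise, although simultaneous treatment still blocks most cytokine induction. Perhaps transcription shuts down and leaves less single-stranded DNA to form G-quadruplexes. You could end up faulting good software, or tuning it to separate noise.

Ask for extra coverslips that never receive LPS. Give half 25 µM pyridostatin and half vehicle for four hours, then stain them together. Using hand-checked nuclear outlines, confirm that the treated mean exceeds the vehicle mean in three independent preparations, and take your bright and dim references from those.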